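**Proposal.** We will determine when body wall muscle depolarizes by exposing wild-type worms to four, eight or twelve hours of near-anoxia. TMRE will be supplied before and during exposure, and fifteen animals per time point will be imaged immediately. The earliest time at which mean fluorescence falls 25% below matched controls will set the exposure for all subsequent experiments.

**Review.** This schedule relies on fluorescence meaning the same thing throughout a time course. If a treatment gradually builds up other stainable material, the rising contribution can postpone or erase an apparent decline.

By twelve hours, wild-type muscle contains mitochondrial protein aggregates that stain with TMRE. Earlier samples may too. The mean could therefore cross your cutoff late or never, committing the project to needlessly harsh exposures.

Please inspect every time point for puncta and, wherever they occur, exclude them from the potential estimate. Use one fixed detector on individual slices, widen its spots by about one resolution width, and remove them from a mask that keeps dim mitochondria. Confirm that FCCP collapses the residual signal. Choose the exposure from the background-subtracted per-worm medians, and plot puncta counts as a separate time course.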